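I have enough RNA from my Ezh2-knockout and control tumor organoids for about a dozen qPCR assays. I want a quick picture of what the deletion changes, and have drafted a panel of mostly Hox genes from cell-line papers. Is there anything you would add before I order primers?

Give most of the panel to your tissue's lineage genes, ideally ones that lose H3K27me3 in knockout organoids. Monolayer results can mislead: in mouse lung adenocarcinoma, Hox genes respond on plastic but remain off in organoids and tumors. Those organoids keep the mark on Hox and other master-regulator promoters, whereas Foxp2 loses it and increases. Evidence is limited to that model, so retain two Hox assays to check yours, reporting absent signal as unexpressed. Judge the deletion itself by EZH2 protein and global H3K27me3.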